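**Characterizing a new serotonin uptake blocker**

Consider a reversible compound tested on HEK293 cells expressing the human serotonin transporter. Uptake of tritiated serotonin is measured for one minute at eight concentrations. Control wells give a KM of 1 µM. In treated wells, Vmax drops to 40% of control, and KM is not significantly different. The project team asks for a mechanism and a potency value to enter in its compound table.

These data justify only the entry "apparently noncompetitive; IC50 may fall severalfold at high serotonin." A KM confidence interval from suppressed uptake can span fivefold, enough to mask an uncompetitive component. That component arises because the slow, potassium-bound return step leaves working transporters facing inward, where some inhibitors bind best.

To complete the entry, proceed as follows.

1. Determine full concentration-inhibition curves side by side at 0.05, 1 and 5 µM serotonin. Confirm linear uptake and preincubate as before.
2. Compute IC50 at 0.05 µM over IC50 at 5 µM, with confidence limits. Competitive, pure noncompetitive and uncompetitive inhibitors give roughly 0.2, 1 and 20, respectively. Values between these suggest mixed binding.
3. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Tabulate Kic and Kiu as the apparent constants for resting and saturated transporter.

A seemingly noncompetitive blocker can be about three times more potent at the top of this range. That figure rests on very few compounds, so enter the ratio you measure.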